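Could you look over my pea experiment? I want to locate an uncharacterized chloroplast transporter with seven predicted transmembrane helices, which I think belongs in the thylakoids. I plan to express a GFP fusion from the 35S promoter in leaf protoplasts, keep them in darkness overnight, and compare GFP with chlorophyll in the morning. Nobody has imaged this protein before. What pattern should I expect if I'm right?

You might see thylakoid signal, but you could see stromal signal even if you're right. In Arabidopsis protoplasts, overexpressed SCY1-GFP, a multi-pass thylakoid protein, stalls in the stroma in darkness and reaches thylakoids in light. For your pea transporter, that is only a risk.

Split one transfection between darkness and 12 hours of growth chamber light during the donor plants' day, at equal temperature. Include stromal and envelope markers, and unmix GFP from chlorophyll. If your fusion moves onto chlorophyll only in light while the stromal control doesn't, call it thylakoid-associated.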